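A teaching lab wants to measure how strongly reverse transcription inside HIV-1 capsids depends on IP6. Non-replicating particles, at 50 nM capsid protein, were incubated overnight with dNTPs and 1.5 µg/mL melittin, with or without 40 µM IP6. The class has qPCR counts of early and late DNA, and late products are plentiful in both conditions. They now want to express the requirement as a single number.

Consider where late DNA comes from. Suppose a fraction f of the particles that admit nucleotides retain enough membrane to protect their cores, while the rest finish synthesis without IP6 at a small relative efficiency s. In this simple model:

R = late copies with IP6 / late copies without IP6 = 1 / [f + (1 − f)s].

As f approaches one, so does R, however much an exposed capsid needs IP6. The supplemented yield can be excellent throughout, so it cannot identify a suitable melittin dose. R approaches 1/s only as protection disappears.

At 50 nM capsid protein, late DNA can persist without IP6 below about 2.5 µg/mL melittin, so the class risks understating the requirement. Repeat around 10 µg/mL, testing 1, 2.5, 5, 10 and 20, each with and without IP6. Include no-melittin and no-dNTP controls. Report R where it reaches a high plateau and supplemented yield remains strong, calling it a lower bound if the denominator is at background.

The membrane explanation is unproven and the threshold rests on thin evidence, so let this titration decide.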